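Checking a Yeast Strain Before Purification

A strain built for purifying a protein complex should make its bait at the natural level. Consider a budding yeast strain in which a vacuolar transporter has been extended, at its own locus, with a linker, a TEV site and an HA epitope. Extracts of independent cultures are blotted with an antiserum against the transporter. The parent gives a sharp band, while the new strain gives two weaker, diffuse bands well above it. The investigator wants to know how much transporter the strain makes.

The band has changed shape as well as strength. Densitometry assumes that both forms are detected equally, and splitting, smearing or an oversized shift puts that assumption in doubt. A small tag can make normal abundance look reproducibly low, and wider measuring boxes cannot establish equal detection. The tag should therefore be removed before comparison.

Prepare unheated extracts free of SDS and cysteine-alkylating inhibitors. Divide every extract, including the parent's, and incubate the halves identically with and without TEV. Begin at 1:50 enzyme to protein by mass, pH 8, 1 mM DTT and 30°C for one hour. Digestion is complete when the transporter loses HA reactivity and forms one band near the parental position. Then denature, blot everything together with the antiserum, and normalize entire band regions to loading.

For each treatment, calculate R = mean tagged signal / mean parental signal, with a confidence interval across cultures. The cleaved R estimates abundance, provided TEV leaves the parental signal unchanged. A rise to about one indicates a detection artifact, whereas a persistently low value suggests real loss. Evidence for this artifact comes from one protein, so test each construct and confirm by immunostaining.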